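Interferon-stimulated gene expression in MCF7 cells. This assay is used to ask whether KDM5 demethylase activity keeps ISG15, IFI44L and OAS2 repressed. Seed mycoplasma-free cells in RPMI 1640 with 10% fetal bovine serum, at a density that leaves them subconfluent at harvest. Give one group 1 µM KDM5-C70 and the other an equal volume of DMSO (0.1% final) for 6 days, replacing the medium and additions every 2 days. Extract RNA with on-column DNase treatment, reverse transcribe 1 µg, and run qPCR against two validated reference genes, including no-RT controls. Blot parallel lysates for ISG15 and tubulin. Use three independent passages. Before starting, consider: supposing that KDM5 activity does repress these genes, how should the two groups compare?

KDM5 enzymes remove methyl groups from H3K4me3, a mark associated with active promoters. KDM5-C70 is a cell-permeable inhibitor of this family, so it should let the mark accumulate and relieve repression that depends on demethylase activity. The effect could be direct, at the three genes themselves, or pass through an upstream regulator of interferon signalling. Six days with regular replenishment allows time for either route, and for protein to follow RNA.

Could a treatment this long act through another target? To overturn the prediction, that action would have to suppress interferon-stimulated genes strongly enough to cancel their release from repression. At 1 µM, a modest cellular dose of a KDM5-selective compound, there is little reason to expect that. Solvent exposure and feeding are matched, and the cells are subconfluent and free of mycoplasma, so the comparison should mainly reflect KDM5 inhibition.

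The genes need not respond equally, since fold change depends heavily on how low each starts. Reference genes should stay steady, and no-RT controls should give little or no product.

The KDM5-C70 group should therefore have more ISG15, IFI44L and OAS2 mRNA than the DMSO group across the three passages, seen as lower Ct values relative to the reference genes. Its lysates should also show a stronger ISG15 band, at about 15 to 17 kDa, with tubulin unchanged.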